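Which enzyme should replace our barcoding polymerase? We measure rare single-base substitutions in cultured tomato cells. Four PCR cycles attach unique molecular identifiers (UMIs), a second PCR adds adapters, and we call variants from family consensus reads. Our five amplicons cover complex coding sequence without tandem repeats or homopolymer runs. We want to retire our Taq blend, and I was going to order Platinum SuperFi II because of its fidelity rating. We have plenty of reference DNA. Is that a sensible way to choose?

Choosing by fidelity is the usual approach, and its flaw is that fidelity predicts substitutions but does not reliably predict strand slippage. That matters at short tandem repeats, where two proofreading enzymes with DNA-binding domains can differ about twofold in stutter. Slippage during barcoding can take over a UMI family, so the gap survives consensus, and people sequencing repeats have to measure it for each candidate.

Your amplicons contain no tandem repeats or homopolymer runs, however, and you are calling substitutions. Fidelity describes the very error you care about, so go ahead with SuperFi II and validate it normally.

1. Set up the barcoding reaction in the new enzyme's own buffer, and confirm that the annealing temperature suits your primers. Leave the adapter PCR as it is.
2. Run your reference DNA, a no-template control and, if available, a known variant diluted to the lowest frequency you intend to report.
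3. Divide on-target reads by total reads, and check that all five amplicons are well represented.
4. Group reads by UMI and build a consensus for families with at least three reads. Count those families, because the number of molecules recovered limits how rare a variant you can see.
5. At each position in the reference sample, divide consensus reads carrying a wrong base by all consensus reads covering that position. This is your background.
6. Set calling thresholds above that background, and confirm that the diluted variant is detected.

The barcoding step is a good place for an accurate enzyme, since a base miscopied there can appear in every read of a family and pass as a real variant. You do not need a stutter comparison, and enzyme rankings obtained on repeats give you no reason to change your order.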